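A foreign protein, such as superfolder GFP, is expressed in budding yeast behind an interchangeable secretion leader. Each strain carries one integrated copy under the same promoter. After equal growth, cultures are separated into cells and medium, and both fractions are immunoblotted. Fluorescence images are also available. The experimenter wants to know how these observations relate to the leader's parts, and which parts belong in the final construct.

Begin with what produces a band in the medium. Protein must be synthesized, enter the endoplasmic reticulum (ER), leave it and escape diversion to the vacuole. As a simple model, write

Y = S × T × E × (1 − V),

where Y is secreted yield, S is synthesis, T and E are the fractions entering and eventually leaving the ER, and V is the fraction diverted.

First consider T. The α-factor signal peptide acts posttranslationally, and superfolder GFP can become stranded in the cytosol. Rescuing entry is the α-factor pro region's main contribution. The cotranslational Ost1 signal already makes T high.

Next consider E. The pro region accelerates exit through the receptor Erv29, which makes an Ost1–pro hybrid attractive. However, leaving sooner need not mean that more leaves. For this GFP, bulk flow probably suffices, so ER fluorescence alone does not justify the addition.

That leaves V, the deciding term. In wild-type Saccharomyces cerevisiae, the receptor Vps10 diverts more GFP with the hybrid than with Ost1 alone, for unresolved reasons. If disabling Vps10 multiplies secretion by F while synthesis and the other terms stay constant, then F = 1/(1 − V), giving V = 1 − 1/F. A doubling would therefore imply that half was being lost.

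The procedure follows from these terms.

1. In S. cerevisiae, join this GFP directly to Ost1, retaining signal peptidase cleavage and omitting the pro region, Kex2 site and spacer.
2. Read cytosolic fluorescence as low T, and vacuolar fluorescence, confirmed with FM 4-64, as appreciable V.
3. If diversion persists and strain changes are allowed, remove Vps10 domain 1 and verify that carboxypeptidase Y stays intracellular.
4. In Pichia pastoris, V is negligible for this GFP, so the hybrid is a good choice.

This reasoning rests on one reporter, and other labs' findings are mixed. For other proteins, even fluorescent ones, or much higher expression, compare Ost1 alone, the hybrid and the complete α-factor leader, measuring yield and checking cleavage by size or mass spectrometry.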